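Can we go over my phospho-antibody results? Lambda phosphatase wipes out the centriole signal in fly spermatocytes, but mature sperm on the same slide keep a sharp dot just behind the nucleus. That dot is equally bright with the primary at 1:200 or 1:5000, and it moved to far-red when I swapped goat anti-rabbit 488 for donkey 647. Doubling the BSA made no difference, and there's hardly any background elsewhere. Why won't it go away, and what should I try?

The sperm dot is most likely secondary antibody sticking to the neck region. Many goat and donkey IgG conjugates bind at or beside the centriole of mature fly sperm while leaving spermatocytes clean, so swapping between them rarely helps. The dot ignores a 25-fold primary dilution, which argues against the primary, and it follows the secondary's color, which rules out autofluorescence. That kind of binding needn't depend on phosphate, and it survives BSA blocking. Your spermatocyte signal still behaves like a real phospho-epitope.

Run a no-primary slide of mature sperm beside a normal one at identical settings. If the dot is just as bright, you have your answer. Adding a slide with a labeled antibody against an unrelated species will show whether conjugates stick there generally.

For the next attempt, use an anti-rabbit VHH nanobody or chicken IgY secondary. These are less likely to bind here, but test yours alone first. The rabbit primary might stick too, so include matched nonimmune rabbit IgG. A directly labeled primary is a fallback, but it is still IgG and needs a similarly labeled control.

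If you must use goat or donkey reagents, the usual remedies may fail, since the binding mechanism is unknown. Block for an hour in 5 to 10% normal serum from the secondary's host and keep it in both antibody steps, because it supplies the competing IgG that BSA lacks. Use a spun, highly cross-adsorbed F(ab')2 or Fab secondary at about 1:1000, then wash three times for ten minutes in PBS with 0.1% Triton and NaCl raised to 300 mM. If the dot survives, try Image-iT FX, which reduces charge-driven dye binding, or preabsorb the diluted secondary on fixed testes.

If the dot does vanish without primary, the less likely explanation applies: your primary is still saturating at 1:5000. It could be binding independently of phosphate, or the phosphatase may not reach the compact sperm centriole. Compare competition with phosphorylated and unphosphorylated peptides. Blocking by only the phosphopeptide supports a protected phospho-epitope, so permeabilize harder and extend the digestion. Germline knockdown or a phosphosite mutant would establish whether it is your protein.

For now, leave phosphorylation in mature sperm unscored, since the dot could be hiding a weaker real signal.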